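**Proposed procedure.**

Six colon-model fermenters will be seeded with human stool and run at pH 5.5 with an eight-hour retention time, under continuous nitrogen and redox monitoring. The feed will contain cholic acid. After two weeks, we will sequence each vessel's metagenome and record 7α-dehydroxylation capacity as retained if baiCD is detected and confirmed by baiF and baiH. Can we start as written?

**Reviewer's comments.** Oxygen leakage is the obvious hazard for these anaerobes, but the nitrogen supply and monitoring cover it.

I would question carrying an identification rule into conditions that reshape the population. Traits that once singled out one member may belong to others that now flourish. Heart researchers see this with smooth muscle actin, which identifies activated fibroblasts in mammals but can mark different cells in injured zebrafish.

Acidity and rapid washout could remove your true producers while sparing bacteria with similar enzymes. Such homologs probably explain why baiA, baiB, baiCD, baiF and baiH all persist in short bowel stool containing next to no secondary bile acids. Your confirming genes could therefore repeat the first gene's error, and certify a vessel that has lost the pathway. The patient evidence is limited, and its extension to fermenters is a suspicion, so amend the plan as follows.

1. Judge retention by baiE. Record baiG and baiI as supporting evidence, but don't fail a vessel for their absence.
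2. Use references from Clostridium scindens, uncultured Oscillospiraceae, Dorea AM58-8 and Eubacterium c-25, since a narrow set overlooks producers.
3. Begin with 80% identity over 30 residues and two independent fragments. Permissive cutoffs can pick up baiE-like genes that lack a complete operon.
4. Assay the effluent for deoxycholic acid, which should be nearly absent wherever a negative call is correct.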